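Seeing one nucleus above a worm embryo's gut cavity and another below, you might conclude that the two cells have completed their normal rotation. Membrane labels can show them still lying left and right. Scoring nuclei thus hides defects, because one part of a process can succeed while the whole fails.

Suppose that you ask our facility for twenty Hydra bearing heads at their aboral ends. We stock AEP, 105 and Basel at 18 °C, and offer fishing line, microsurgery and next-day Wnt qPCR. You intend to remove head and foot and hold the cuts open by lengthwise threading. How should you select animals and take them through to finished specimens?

Selecting by our qPCR would resemble scoring those nuclei. Wnt induction is only part of head formation, and would lead you to expect specimens that never appear. After transverse wounds, all three stocks induce Wnt genes, yet only Basel and 105 make ectopic heads. We expect AEP to fail with lengthwise wounds too, although that is an extrapolation.

Request Basel, thread immediately after amputation, and leave the line for 12 hours. Then cut off the oral half. Without this second cut, expect few or no aboral heads, probably because the oral wound regains its inhibitory power first. Judge success by ectopic tentacles on day four, alongside transversely impaled Basel lacking head and foot as a positive control.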